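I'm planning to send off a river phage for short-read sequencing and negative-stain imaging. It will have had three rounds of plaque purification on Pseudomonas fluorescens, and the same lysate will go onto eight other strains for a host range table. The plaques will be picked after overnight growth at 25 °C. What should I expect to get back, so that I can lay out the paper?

You may well get one genome and one kind of particle, but leave room for two. So far your only grounds for expecting one are that you will repeat a separation step. Repetition removes passengers that separate freely, and may do little about any that travel with the target or are reintroduced at each step. Phage particles might stick together, for example, or your host might release a prophage, though neither explanation is established.

If a companion is present, your table will list every strain that either phage infects. Keeping the top contig and the best-looking micrograph could then give you a paper whose genome, picture and hosts don't all belong together.

Three purification rounds can leave two unrelated phages in a stock, and I can't give you reliable odds. Until you have checked, the table describes the lysate. Ask for a de novo assembly with all contigs returned, and examine reads across doubtful regions before accepting a second genome. Ask for many intact particles, and plot whole-tail lengths, because contracted sheaths can mimic a second type. If two real groups emerge, their tail ratio should approximate the ratio of the two tape measure gene lengths, giving a tentative pairing. Then assign the table's entries by genome-specific PCR on plaques from each strain, with uninfected lawn as the control.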